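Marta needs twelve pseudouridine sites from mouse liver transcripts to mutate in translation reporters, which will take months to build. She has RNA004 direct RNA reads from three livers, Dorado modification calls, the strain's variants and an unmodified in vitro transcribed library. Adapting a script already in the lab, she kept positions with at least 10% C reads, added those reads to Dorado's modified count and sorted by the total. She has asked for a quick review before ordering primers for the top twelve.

The primers should wait, because the ranking may favour the wrong positions. The script assumes that pseudouridine is misread as C, which was a useful signal with RNA002. RNA004 basecalling largely removes that error, and a fully modified site can show only a few percent mismatch. Marta's filter may therefore have removed her best candidates. Adding C reads then promotes variants and mismapped positions, so she could spend months mutating uridines that were never modified.

She should rebuild the shortlist from the unfiltered calls.

1. Drop the mismatch requirement and exclude genomic variants. Count as valid only reference-matching reads classified as modified or canonical, and require at least 20.
2. Extract the reference 9-mer centred on each position, since the pore model spans nine bases.
3. Run the unmodified library through the same model and thresholds to obtain each 9-mer's false-positive rate. Sites lacking this control remain provisional.
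4. Divide modified reads by valid reads and subtract that rate. Keep sites reaching 20%, and rank by this value.
5. Mark as uncertain any site with low coverage, low-complexity surroundings or another putative modification within five bases. Set aside sites with many C reads but little Dorado signal for separate testing.
6. Calculate the binomial probability that background alone would pass at the observed depth, and multiply by the number of positions screened. This estimates chance hits but ignores systematic errors.
7. Choose the twelve from the top, preferring sites supported by chemical mapping in liver. Only independently supported sites merit high confidence. Agreement among her three livers shows repeatability, while absence from a chemical map does not prove an artefact.

Experience in other labs is mixed, and accuracy at partial occupancy is not established. Before cloning, Marta should sequence modified and unmodified oligonucleotides matching her finalists. Any change of Dorado model calls for recalibration.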